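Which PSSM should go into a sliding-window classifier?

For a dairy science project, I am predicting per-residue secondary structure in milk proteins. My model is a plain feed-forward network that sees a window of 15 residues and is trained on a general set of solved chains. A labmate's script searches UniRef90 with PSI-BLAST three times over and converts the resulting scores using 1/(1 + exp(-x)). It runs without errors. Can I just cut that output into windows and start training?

Accepted answer: That would work, but you may get one or two more correct residues per hundred by pairing the round 1 and round 2 matrices. Extra rounds are good at finding remote cousins. Those cousins can be shaped differently at a given position, which is the likely reason that rounds 3, 4 and 5 tend to be successively poorer inputs.

Set `-num_iterations 2`, and add `-save_each_pssm` and `-save_pssm_after_last_round` to your `-out_ascii_pssm` command. Let it keep thousands of hits, and make sure you get two matrices. If it converges early, duplicate the first.

From each file, take the 20 log-odds columns and ignore the percentages. That gives 15 × 40 = 600 profile inputs per window, plus the one-hot encoding. Try them without your conversion, which maps both 4 and 8 to nearly 1. Any gain from that will be modest.

People's results with this vary, and your architecture may behave differently. Score the paired, single-round and original inputs on a validation split with several seeds, bootstrapping whole chains to judge the differences.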